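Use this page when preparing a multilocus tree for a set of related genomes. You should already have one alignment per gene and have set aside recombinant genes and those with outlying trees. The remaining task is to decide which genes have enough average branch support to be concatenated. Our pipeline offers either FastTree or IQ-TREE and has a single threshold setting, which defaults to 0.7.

1. Choose IQ-TREE with `-m MFP -fast -alrt 1000 -T 1`. FastTree's supports sit much higher, so the default can pass nearly every gene where IQ-TREE would pass around half.
2. Average all internal supports, including zeros, and divide by 100 to match the threshold's scale.
3. If you must use FastTree, score about 50 representative genes both ways and reset the threshold to reproduce IQ-TREE's verdicts, so that the filter still removes weak genes.
4. Check that setting on additional genes, because this adjustment is unproven. Use IQ-TREE if the rankings diverge sharply.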